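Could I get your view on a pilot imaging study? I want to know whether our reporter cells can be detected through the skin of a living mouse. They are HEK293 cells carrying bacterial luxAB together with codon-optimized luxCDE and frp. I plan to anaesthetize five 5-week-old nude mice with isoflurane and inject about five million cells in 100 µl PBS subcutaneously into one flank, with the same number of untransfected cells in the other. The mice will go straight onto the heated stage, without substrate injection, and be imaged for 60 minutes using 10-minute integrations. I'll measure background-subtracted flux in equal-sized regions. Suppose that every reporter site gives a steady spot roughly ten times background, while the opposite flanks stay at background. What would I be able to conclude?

Let's follow the cells from syringe to camera and ask what else could make a spot. PBS, the needle wound, isoflurane and the warm stage are common to both flanks. Skin, bedding residue and plastics can glow after light exposure, but that afterglow fades and has no reason to favour the reporter side in all five mice. To mislead us, it would have to stay at ten times background for an hour while sparing every control site, which is very unlikely.

Next, we can ask what the handling does to the reaction. Bacterial luciferase needs oxygen, reduced flavin and a long-chain aldehyde. PBS supplies no fuel, a dense bolus can become hypoxic, and anaesthesia can reduce skin perfusion. Those effects could dim the cells, as could tissue absorption of their blue-green light. But we have a steady signal, so any such losses were too small to prevent detection.

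Could the mouse be supplying some substrate? Host aldehydes might contribute, and untransfected cells wouldn't reveal that because they lack luciferase. Free long-chain aldehydes are scarce and rapidly metabolized, though, while these cells carry their own supply pathway. Even a large host contribution would still mean light from our reporter cells without injected substrate. We would need a luxAB control lacking luxCDE only if we wanted to establish where the aldehyde comes from.

So we can conclude that about five million of these cells, freshly injected subcutaneously, are detectable through the skin of living nude mice with 10-minute integrations and no added substrate, and that the signal lasts for the hour observed. That answers the pilot's question. The minimum detectable cell number, performance in deeper tissue and persistence after engraftment would be our next experiments.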